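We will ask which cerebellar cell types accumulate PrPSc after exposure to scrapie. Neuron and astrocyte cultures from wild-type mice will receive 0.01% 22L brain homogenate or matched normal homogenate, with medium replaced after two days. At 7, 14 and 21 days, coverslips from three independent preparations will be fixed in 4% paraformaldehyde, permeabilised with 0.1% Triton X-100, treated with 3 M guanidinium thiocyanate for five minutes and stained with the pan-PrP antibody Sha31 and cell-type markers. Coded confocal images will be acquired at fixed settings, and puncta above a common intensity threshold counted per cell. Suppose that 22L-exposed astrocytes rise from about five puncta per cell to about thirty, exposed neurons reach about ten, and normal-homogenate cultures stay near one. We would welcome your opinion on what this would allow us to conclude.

Let's ask what this stain relies on. Guanidinium exposes epitopes buried in aggregated PrP, and in chronically infected cell lines that produces bright puncta over a weaker background of normal PrP. The method needs that contrast to hold, and it usually benefits from the inoculum having been diluted away by passaging. We should check both for primary cultures.

Sha31 certainly binds normal PrP, which neurons express abundantly, so could we be counting clusters of it? Our normal-homogenate cultures contain the same protein and undergo the same fixation, denaturation and thresholding, yet give about one punctum per cell. Exposure to 22L would have to increase bright clusters of normal PrP ten- to thirtyfold without their being PrPSc. That is far less plausible than aggregates in cells exposed to a strain that infects them readily.

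The inoculum deserves more thought, because we aren't passaging, and astrocytes are good phagocytes. Some of the five early puncta could well be ingested material. But we removed the supply on day two, and the count then rises sixfold between days 7 and 21. Leftover material would have to keep being collected or subdivided on that scale while also being degraded. It may contribute, but new formation is the likelier explanation. PrP-knockout cultures would measure that contribution, which matters more for the smaller neuronal signal.

We should also remember that a spread astrocyte offers much more area than a neuronal cell body, and puncta on distant neurites are hard to assign. Counts per cell therefore don't directly measure conversion rate or susceptibility.

We can conclude that both cell types accumulate PrPSc after 22L exposure, with astrocytes showing a progressive build-up consistent with active propagation and about three times as many detectable puncta per cell as neurons. That conclusion applies to these cultures and needn't give the same ranking in the intact cerebellum.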